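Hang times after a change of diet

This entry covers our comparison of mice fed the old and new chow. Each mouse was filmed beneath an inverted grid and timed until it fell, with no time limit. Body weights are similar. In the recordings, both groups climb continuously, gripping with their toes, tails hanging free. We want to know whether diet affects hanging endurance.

A hasty report of no difference would miss weakness if one group had lasted by resting on hooked hind paws and wrapped tails, or if a cutoff had capped the times. Our mice all climbed until they fell, so use the standard analysis.

1. Enter one latency per mouse, because these times reflect comparable effort.
2. Estimate the diet difference and its confidence interval, allowing for cage, because cage mates share food.
3. Report it as hanging endurance. Skip follow-up on a thin rod, because there is no compensation to remove.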